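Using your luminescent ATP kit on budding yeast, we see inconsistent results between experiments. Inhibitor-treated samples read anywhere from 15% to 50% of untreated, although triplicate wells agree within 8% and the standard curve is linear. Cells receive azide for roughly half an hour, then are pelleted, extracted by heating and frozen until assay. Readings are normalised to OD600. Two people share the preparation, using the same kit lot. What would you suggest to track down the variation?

My best bet is variable handling between treatment and extraction. Yeast ATP turns over in seconds, so levels can rebound or fall during pelleting. Your triplicates and standard curve suggest the assay itself is fine.

- Harvesting is the first thing to fix. Skip the spin and pipette culture straight into trichloroacetic acid (5% final) on ice. Neutralise and dilute to 0.1% acid or less before assay, matching the standards and including a medium blank.
- Culture state comes next, because yeast on glucose keep making ATP by fermentation despite azide. Use OD600 0.4 to 0.6, fresh medium at a fixed pH and exactly 30 minutes of treatment. For deeper depletion, use 10 mM azide with 20 mM 2-deoxyglucose without glucose.
- Check that both people add azide the same way. Adding it directly to the culture can acidify the cytosol more than the same dose in glucose medium after a sugar-free wash. ATP may differ too, though that is less certain, so if your methods differ, compare them side by side and keep to one.
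- Slow heating lets ATPases keep working. If you retain heat extraction, add preheated buffer, boil for three minutes and freeze single-use aliquots at −80 °C.

First, sort your existing results by operator and harvest OD, checking whether the treated or untreated values vary. Then have both people process one treated culture and its control, by both direct quenching and the current method, and read everything on one plate. If quenching removes the disagreement, handling is responsible. If all preparations agree but days differ, look at the cultures and how they were dosed. Should scatter persist, spike in known ATP before extraction to measure losses.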